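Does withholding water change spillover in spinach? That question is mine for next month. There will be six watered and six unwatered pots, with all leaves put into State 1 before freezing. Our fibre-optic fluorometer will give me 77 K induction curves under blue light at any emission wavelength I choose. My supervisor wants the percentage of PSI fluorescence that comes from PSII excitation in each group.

The wavelength needs settling first. Light emitted directly by PSII looks just like spillover, which makes 780 nm tempting. Yet in State 1 spinach, Fv/Fm turns upwards after roughly 750 nm, so I'd get more apparent spillover out there. I don't know whether drought moves that turning point, so both groups get scanned. I'll take R = Fv/Fm at 690 nm and at 10 nm intervals across 730–780 nm, then start with the channel where R is smallest.

That channel may still contain PSII light. Calling its share of Fm γ, I get the spillover fraction from S = [R(λ)/R690 − γ]/(1 − γ), provided 690 nm is all PSII and PSI's intrinsic emission holds steady. I'll plot S against γ from 0 to 0.20, a reasonable span at 760 nm, though no ceiling.

The two groups' curves can't cross, so comparing them at matching γ tests nothing about their order. I must compare watered at low γ with unwatered at high γ, and the reverse. If the difference keeps its sign, I'll report it. Otherwise, I'll write that it is unresolved.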